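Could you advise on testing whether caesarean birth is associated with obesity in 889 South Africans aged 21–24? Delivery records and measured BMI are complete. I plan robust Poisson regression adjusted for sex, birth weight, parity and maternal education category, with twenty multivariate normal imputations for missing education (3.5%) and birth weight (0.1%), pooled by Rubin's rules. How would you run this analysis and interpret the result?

My first question is whether the imputation could distort the comparison. A multivariate normal model treats education categories as continuous, which is imperfect, but only about 31 people lack education and one lacks birth weight. Those values would have to be badly wrong, and concentrated among obese caesarean-born participants, to shift the estimate much. Twenty imputations are ample.

Next I ask what else differs between the delivery groups. Maternal obesity raises both the chance of caesarean birth and offspring obesity, and wealth may influence both as well. Birth weight and education capture these only partly, so the differences will not fully cancel. As a rough example, if maternal obesity doubled offspring risk and affected 30% of caesarean mothers against 20% of the others, it would produce a ratio of about 1.08. That could explain a small association, though not a doubling. It limits causal interpretation while leaving the association question valid.

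I would run the analysis as planned, defining obesity as BMI of at least 30. I would impute education as indicator variables without simple rounding, including obesity, delivery mode and all covariates in the imputation model. In each dataset I would fit Poisson regression with a log link and robust errors, pool the log coefficients and variances by Rubin's rules, and then exponentiate. I would report group prevalences, crude and adjusted prevalence ratios with 95% intervals, and a complete-case check, which should agree closely. A ratio of 1.5 would mean obesity is 50% more prevalent after caesarean birth, given those covariates, without showing that the operation caused it. Precision will depend mainly on the number of obese caesarean-born participants. With around 15, the interval would span roughly a factor of 1.7 either way, so I would read an interval including one as inconclusive about modest effects.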